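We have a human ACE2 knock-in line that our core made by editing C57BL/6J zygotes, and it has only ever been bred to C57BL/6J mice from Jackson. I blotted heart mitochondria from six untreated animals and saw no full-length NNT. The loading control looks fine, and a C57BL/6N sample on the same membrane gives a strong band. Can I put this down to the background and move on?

Yes. The background label is unreliable for lines with mixed founders, such as K18-hACE2, whose SJL/J ancestry means that intact Nnt may be present and each mouse needs genotyping. Your line began in C57BL/6J zygotes and has never been crossed to anything else, so an intact allele has had no route in. The missing band is what that strain's deletion predicts, and your C57BL/6N lane shows that detection worked. Record the mice as NNT-deficient, describe how the line was made, and continue without individual Nnt testing.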